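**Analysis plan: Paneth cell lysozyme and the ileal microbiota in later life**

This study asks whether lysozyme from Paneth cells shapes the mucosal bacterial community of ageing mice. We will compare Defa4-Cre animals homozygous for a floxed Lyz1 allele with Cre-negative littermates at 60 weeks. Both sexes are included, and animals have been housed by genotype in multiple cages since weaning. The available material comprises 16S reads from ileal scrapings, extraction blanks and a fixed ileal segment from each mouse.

The deleted gene, Lyz1, encodes a secreted enzyme that no epithelial lineage needs for its specification. This determines how we treat the animals' age. When Defa4-Cre removes the fate regulator Atoh1, limited evidence indicates that older mice lose secretory cells broadly in the small intestine while the colon is spared. That problem depends on other lineages requiring the deleted gene. Here, even a fully recombined crypt could still produce goblet and enteroendocrine cells. We will therefore use a standard conditional knockout comparison.

1. We will confirm the knockout by scoring lysozyme staining in well-oriented ileal crypts, blind to genotype, with control sections processed in the same run.
2. We will filter and denoise reads, remove chimeras and host sequences, and use the blanks to identify contaminants. The minimum read depth will be fixed before genotypes are revealed.
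3. The primary outcome will be community composition, measured by Bray–Curtis dissimilarity. Because cage mates share microbes, we will average relative abundances within each cage and test genotype by PERMANOVA, adjusting for sex. We will also check whether dispersion differs between the groups.
4. Secondary outcomes will be Shannon diversity and centred log-ratio genus abundances. Models will include genotype and sex as fixed effects and cage as a random effect, with a false discovery rate of 5% across genera.
5. We will assess sensitivity to litter and extraction batch, and report effect sizes, confidence intervals where applicable, and all exclusions.

A genotype difference will be interpreted as a consequence, direct or indirect, of long-term loss of Paneth cell lysozyme. Since we sample at only one age, we will make no claim about when the difference arose.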